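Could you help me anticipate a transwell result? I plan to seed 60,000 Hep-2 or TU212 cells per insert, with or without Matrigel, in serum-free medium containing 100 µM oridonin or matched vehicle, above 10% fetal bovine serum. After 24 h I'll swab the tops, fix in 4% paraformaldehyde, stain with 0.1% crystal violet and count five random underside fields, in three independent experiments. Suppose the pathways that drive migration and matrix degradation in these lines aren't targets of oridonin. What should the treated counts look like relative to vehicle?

The number of cells on the underside depends both on how readily each cell crosses and on how many healthy cells are available to cross. If oridonin leaves the motility and matrix degradation pathways alone, you might expect counts equal to vehicle, but that requires the cells to tolerate the treatment for 24 h.

At 100 µM, they are unlikely to. Oridonin is a thiol-reactive compound that causes cell cycle arrest and apoptosis in many carcinoma lines at roughly a few to a few tens of micromolar. Serum-free medium will probably make this worse, because it provides neither survival factors nor albumin to bind the drug. Diffusion into the lower well will dilute the oridonin, but only after the cells have had substantial exposure.

Slower division alone would have a modest effect over one day with little serum. Death matters much more, since dying cells round up, stop moving and detach, and you will swab or wash them away without counting them. The vehicle inserts don't share that loss, and three independent experiments will simply reproduce it.

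To separate these effects, measure viable cell numbers in parallel under the same medium and exposure conditions, then run the transwells at doses that leave roughly 90% or more of the vehicle number. Comparing coated with uncoated inserts helps identify an effect specific to invasion, although that ratio becomes unreliable when few cells survive.

As planned, expect treated counts to be far below vehicle in both lines, with and without Matrigel. It will look like strong inhibition of migration and invasion, but under your assumption the cause will be cytotoxicity.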